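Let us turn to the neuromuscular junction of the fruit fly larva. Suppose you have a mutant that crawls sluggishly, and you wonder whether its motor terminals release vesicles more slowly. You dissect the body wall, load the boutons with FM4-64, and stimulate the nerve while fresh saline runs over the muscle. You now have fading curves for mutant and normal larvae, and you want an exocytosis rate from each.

Think about what must happen for a bouton to dim. A vesicle has to fuse, and its dye has to get away before that membrane is pulled back in. FM4-64 is sticky, and running saline helps only after it has come loose. If half the dye gets away each time, you will infer about half the real rate.

So give the dye something to bind. Put roughly 1 mM Advasep-7, a β-cyclodextrin scavenger, in the wash, and keep it flowing whenever you stimulate the nerve, because that is when fresh dye is exposed. Then repeat with FM2-10, which leaves membranes far more readily, still with scavenger. If it destains faster, you have more clearance work to do. If the dyes agree, compare your larvae by fractional loss per second.

This recipe comes from hippocampal cultures, and experience elsewhere is mixed, so run that test in both fly genotypes. And remember that if your question is whether brief fusions retain dye, a scavenger may hide what you came to see.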